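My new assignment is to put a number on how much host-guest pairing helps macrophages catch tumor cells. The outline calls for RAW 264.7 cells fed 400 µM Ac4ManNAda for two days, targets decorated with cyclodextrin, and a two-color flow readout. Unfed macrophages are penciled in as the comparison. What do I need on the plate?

Unfed cells won't isolate pairing, because the feeding itself activates these macrophages. Their CD86, F-actin and migration end up around LPS levels before they meet any cyclodextrin.

So I need one labeled batch split three ways, meeting plain targets, cyclodextrin targets, or cyclodextrin targets pre-blocked with excess amantadine. Each co-culture runs 1:1 for 4 h. That way all the macrophages start equally activated. Blocking won't be total, so my number will err low. I'll use plain targets as the baseline and credit pairing only with the extra double-positive events that blocking removes.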